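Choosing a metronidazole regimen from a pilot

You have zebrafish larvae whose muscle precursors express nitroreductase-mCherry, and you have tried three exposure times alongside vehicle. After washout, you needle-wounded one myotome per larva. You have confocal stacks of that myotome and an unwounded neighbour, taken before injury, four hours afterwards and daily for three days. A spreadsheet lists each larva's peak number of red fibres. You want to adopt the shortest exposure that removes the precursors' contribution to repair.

Likely problem: Peak counts can make an effective regimen look weak. Ablation followed by wounding can briefly turn existing fibres red, probably because injured fibres take up mCherry released by dying cells. These fibres need never have fused with a precursor. Vehicle and unwounded controls miss the effect because it requires both ablation and injury.

Remedy: Rescore individual fibres before comparing exposures. Exclude those already red before injury. Separately exclude those that redden within hours, only at wounds in treated larvae, and then fade. Keep those gaining lasting label from about one to two days, taking the exact window from vehicle larvae with similar wounds. Report the exclusions for each regimen.

Choose the shortest tolerated exposure that greatly reduces this corrected count at two days. Confirm the loss of intact mononucleate precursors against vehicle, ignoring debris-laden phagocytes, and use an independent reporter to find cells the transgene missed.

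Limits: Uptake is inferred, and the size of the bias is unknown. Compare your raw and corrected rankings, since a few fibres can matter when genuine ones are scarce.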